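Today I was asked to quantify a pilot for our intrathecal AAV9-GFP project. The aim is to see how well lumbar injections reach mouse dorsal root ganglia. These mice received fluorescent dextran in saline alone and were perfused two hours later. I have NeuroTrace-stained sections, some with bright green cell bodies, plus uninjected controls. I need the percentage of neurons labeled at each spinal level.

Can I let NeuroTrace choose the cells? That becomes risky after weeks of heavy viral reporter expression, when some bright neurons lose Nissl staining and others are replaced by satellite cell nodules. These animals had only a tracer for two hours, with no vector and nothing expressed, so that concern doesn't apply.

I'll code the slides, hide green, and outline stained neurons with visible nuclei. Then I'll apply one threshold from the uninjected controls and calculate 100 × positives/outlined neurons for each level in each mouse. The ordinary count is enough.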